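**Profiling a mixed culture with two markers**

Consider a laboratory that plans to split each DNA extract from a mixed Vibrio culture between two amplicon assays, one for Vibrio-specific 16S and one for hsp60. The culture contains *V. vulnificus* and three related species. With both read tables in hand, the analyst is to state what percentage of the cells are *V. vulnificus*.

Agreement between these markers does not establish accuracy, because both inflate *V. vulnificus*. With hsp60, a true share near 10% slightly more than doubles, as it does for *V. cholerae*. A second gene copy is only a possible, partial explanation and does not justify dividing by two.

Count cells of each species, combine them in replicated equal and unequal ratios, and carry these through the laboratory's extraction and both assays. Compare the read percentages with the known inputs. Unless that comparison supports conversion to cells, quote percentages of reads and mark *V. vulnificus* as potentially overstated.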